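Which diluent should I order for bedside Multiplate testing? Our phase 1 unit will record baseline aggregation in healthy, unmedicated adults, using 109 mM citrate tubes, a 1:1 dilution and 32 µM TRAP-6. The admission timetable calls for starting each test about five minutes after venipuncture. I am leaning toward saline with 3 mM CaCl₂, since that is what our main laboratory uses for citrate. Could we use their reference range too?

You would risk recording normal volunteers as poor responders. With calcium, the TRAP response at five minutes is about 30% below its 30-minute value, so a range built on rested blood won't fit. Replacing the calcium that citrate binds does add about 20 units from 30 minutes onward. At five minutes, though, plain saline wins by about 20 units, because its response is already at the later level. Nobody has pinned down why.

Work through your options in this order.

1. Switch to hirudin tubes and plain saline if you can. That gives the highest responses, with an early dip of only about 10%. Draw an EDTA tube for the count, because platelets clump roughly ten times more in hirudin. Citrate ranges will not transfer.

2. If citrate is fixed, ask to test 30 to 120 minutes after the draw, using 154 mM NaCl with 3 mM CaCl₂. Borrow the main laboratory's range only if you match its conditions.

3. If five minutes is fixed too, use plain 154 mM NaCl and establish a range for that procedure. Expect readings about 15% below hirudin. The signal is larger than with calcium, but whether it identifies abnormal platelets any better is an open question.

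Before adopting the third option, check it locally, since diluent temperature or loading order in the first run might contribute to the effect. Split one citrate tube from each of five or six donors. Run TRAP with both diluents, equally warmed, at five and 30 minutes, and swap channels between donors.

If calcium is higher at both times, order calcium. If saline is higher only early, move the test to 30 minutes with calcium, or, if admissions cannot allow that, order plain saline and build its own range.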